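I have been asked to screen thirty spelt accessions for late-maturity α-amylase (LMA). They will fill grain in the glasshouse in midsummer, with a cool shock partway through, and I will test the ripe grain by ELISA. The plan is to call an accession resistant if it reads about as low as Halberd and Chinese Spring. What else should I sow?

I need Hartog, Janz and a susceptible semi-dwarf. In bread wheat at one glasshouse site, summer shocks can produce more LMA than winter shocks, change rankings and turn my two resistant standards positive. That would let susceptible accessions pass. Labs get differing results, and spelt may differ too, so every run will include shocked and unshocked tillers of each control. If my standards stay low and the shocked susceptible reads high, I'll keep them. If they rise, I'll try a cutoff from shocked Hartog and Janz, provided both remain low while the susceptible reads high.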